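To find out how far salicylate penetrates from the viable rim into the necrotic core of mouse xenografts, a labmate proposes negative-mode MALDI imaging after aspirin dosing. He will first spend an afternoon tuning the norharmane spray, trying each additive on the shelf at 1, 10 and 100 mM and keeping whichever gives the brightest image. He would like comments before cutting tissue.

Replace the broad screen with a direct comparison of plain norharmane and norharmane containing 5 mM peracetic acid. His series straddles this additive's useful range. In mouse liver, kidney and one or more tumor types, 5 mM improves spotted salicylate signal about 1.5- to 3-fold and also enhances signal from administered aspirin. At 1 mM he would see little change, and 10 mM costs at least half the plain-matrix signal in tumor.

Both solutions should be fresh, with 10 mg/mL norharmane in 70% acetonitrile and 0.1% trifluoroacetic acid. Twenty passes at 70 °C, 0.1 mL/min and 1000 mm/min, spaced 2 mm apart, will serve.

He should dry equal 1 mM salicylate droplets on the rim and core of adjacent undosed sections, since the regions might respond differently. Raw m/z 137.02 intensities from three sprays per solution will show whether the gain outruns the scatter. Failing that, he should check his stock, try 2, 3.5 and 7 mM, and revert to plain matrix if all disappoint.

With the gain confirmed, he should coat every dosed tumor at a tightly controlled 5 mM.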